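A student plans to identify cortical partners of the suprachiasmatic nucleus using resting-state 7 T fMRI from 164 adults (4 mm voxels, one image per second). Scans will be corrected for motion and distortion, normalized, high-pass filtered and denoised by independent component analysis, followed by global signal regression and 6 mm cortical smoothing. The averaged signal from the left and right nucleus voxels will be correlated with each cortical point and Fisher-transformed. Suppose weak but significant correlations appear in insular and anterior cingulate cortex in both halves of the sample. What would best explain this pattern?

The first thing to consider is what the seed contains. Each suprachiasmatic nucleus is roughly a cubic millimetre or less, while a 4 mm voxel holds 64 cubic millimetres. The nucleus therefore supplies perhaps one or two percent of the volume. The rest is neighbouring hypothalamus, optic chiasm and cerebrospinal fluid, with the anterior cerebral arteries close by. To dominate, the nucleus would need implausibly large fluctuations.

The scanner also responds to blood oxygenation, inflow and fluid movement, whatever their cause. At one image per second, cardiac pulsation aliases into lower frequencies, and slow changes in breathing and vascular tone overlap the resting-state band. The insula and anterior cingulate lie against major arteries and fluid spaces, and their activity also tracks autonomic state. Independent component analysis and global signal regression reduce these effects but leave regional residues, and small residues suffice for weak correlations in 164 people.

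If the nucleus contributed nothing, you could still get this map in both halves, because both share the same anatomy and physiology.

The best explanation is therefore signal from the seed's surroundings, most likely shared vascular, respiratory and fluid fluctuations, possibly with some neural signal from adjacent hypothalamus. I would not call these regions partners of the nucleus. Have the student seed the chiasmatic cistern, third ventricle and neighbouring tissue, then regress out those signals and any pulse and breathing recordings. I expect similar maps from those seeds and a much weaker original effect. Even a surviving correlation could only be assigned to the anterior hypothalamic region at this resolution.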